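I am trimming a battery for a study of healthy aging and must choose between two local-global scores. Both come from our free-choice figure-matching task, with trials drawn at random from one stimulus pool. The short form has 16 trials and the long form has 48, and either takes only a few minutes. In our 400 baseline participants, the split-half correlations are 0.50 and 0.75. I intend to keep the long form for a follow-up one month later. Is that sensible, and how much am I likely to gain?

Yes, keep the long form. The higher split-half is a sound guide here.

It becomes a poor guide when the candidates come from different tasks whose underlying scores persist to different degrees. Reaction-time bias from reporting an instructed level, for example, can look excellent within a session yet retest at only 0.3 to 0.4, behind a noisier-looking matching score. Your forms share their instructions, scoring and stimulus pool. They sample the same preference, so real change over the month affects both alike, and the difference between them is trial noise.

Here is how I would proceed.

1. Code global choices as +1 and local choices as −1, and average them for each person.
2. Correct each split-half correlation h with 2h/(1+h). You get about 0.67 for the short form and 0.86 for the long one, which is the improvement expected from tripling the length.
3. Resample participants a few thousand times, recomputing both reliabilities and their difference, to obtain intervals. With 400 people, a gap this large should be clear.
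4. Forecast with retest r ≈ stability × √(reliability₁ × reliability₂), where stability is the correlation between error-free scores across visits. If reliability is similar at follow-up, the forecasts are 0.67 and 0.86 times the same stability. That common factor cancels in the comparison, so the long form's retest correlation should be about 1.3 times the short form's.
5. At follow-up, keep the instructions and display unchanged, calculate the actual retest correlation, and bootstrap it too. Divide it by the square root of the product of the two reliabilities to estimate stability in your age group.

Baseline data alone cannot give you the absolute retest value, but you do not need it to make this choice. The extra 32 trials are worth their time.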